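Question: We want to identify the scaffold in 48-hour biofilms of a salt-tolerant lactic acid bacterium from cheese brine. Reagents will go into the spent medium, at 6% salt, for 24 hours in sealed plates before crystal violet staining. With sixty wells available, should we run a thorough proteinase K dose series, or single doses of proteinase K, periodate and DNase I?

Best answer: Most people would worry about evaporation over three days, but your plates are sealed.

The harder problem is that you're judging removal by the stainability of whatever is left. Cutting a component that bears no load can leave everything attached and more receptive to dye. A protease series could therefore give you a tidy curve, even an upward one, that tracks dye uptake and never identifies the scaffold.

Take the three-reagent option. In biofilms like yours, protease and periodate can both increase the colour, possibly by unpacking cells without dislodging them. DNase can decrease it in that much salt, and DNA may well be the framework of a two-day film.

Give each reagent eight treated wells, eight complete buffer controls, and two cell-free blanks for each of those conditions. Photograph before dissolving the dye. Take a blank-corrected drop as support for that polymer's role, and follow up any rise with attached cell counts.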